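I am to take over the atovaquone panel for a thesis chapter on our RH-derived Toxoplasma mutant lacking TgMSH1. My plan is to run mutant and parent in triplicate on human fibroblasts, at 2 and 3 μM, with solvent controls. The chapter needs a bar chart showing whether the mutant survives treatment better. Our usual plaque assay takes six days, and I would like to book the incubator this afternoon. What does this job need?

I need twice as long as usual. On day 6 both strains would show empty treated wells, and I would wrongly chart them as equally sensitive. By day 12 in 3 μM, the mutant reaches around two-thirds of its untreated count and the parent only about a sixth. I will leave the drug in place, check spare wells for healthy vacuoles on day 6, and plot 100 × drug plaques / solvent plaques for each strain. I am booking twelve days and fixing all the treated wells together.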